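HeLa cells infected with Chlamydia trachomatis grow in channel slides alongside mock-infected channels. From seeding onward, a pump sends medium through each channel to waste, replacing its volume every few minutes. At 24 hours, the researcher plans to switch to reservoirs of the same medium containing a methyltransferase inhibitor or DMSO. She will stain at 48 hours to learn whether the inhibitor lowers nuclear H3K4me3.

Switch the reservoirs as planned, match the DMSO, and compare inhibitor with vehicle. The justification follows from how the signal arises.

Let B be baseline methylation, I the increase from infection, R any loss from refeeding, and D the reduction from the drug. Ignoring solvent effects, undisturbed cells read B + I, vehicle cells read B + I − R, and treated cells read B + I − R − D.

In static wells, replacing day-old medium at 24 hours partly suppresses later hypermethylation, possibly by restoring demethylase cofactors. R is then positive but cancels between the dosed groups, so the phenotype shrinks unseen. Such cultures call for dosing into existing medium and keeping untouched wells.

These channels, however, receive new medium every few minutes. Switching reservoirs leaves their feeding unchanged, so R is zero. Vehicle channels retain whatever phenotype develops under flow, and vehicle minus treated gives D.

Confirm that infection raises the mark above mock levels, measuring individual nuclei with inclusions masked. Measure inclusion fluorescence too, since slower bacterial growth could account for D.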